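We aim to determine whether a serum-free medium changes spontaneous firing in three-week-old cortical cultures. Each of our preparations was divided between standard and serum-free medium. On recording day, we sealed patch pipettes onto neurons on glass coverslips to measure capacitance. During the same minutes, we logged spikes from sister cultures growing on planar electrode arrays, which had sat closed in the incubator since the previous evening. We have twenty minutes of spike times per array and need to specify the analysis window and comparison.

First establish whether any pipette approached the network that supplied the spikes. None did, because patching took place on coverslips while the arrays remained closed in the incubator. We will therefore use all twenty minutes, starting with the first.

Timing would matter if spikes had been logged beside a newly sealed cell. The mechanical disturbance of patching sends a calcium wave into connected neurons and can raise their excitability for minutes, which calls for a pause of 5 to 10 minutes after the last attempt. That wave has no route into another dish, so trimming these records would only discard good data.

Spike detection settings and electrode inclusion rules will be identical for both media. Each electrode's rate will be its spike count divided by 1,200 seconds. We will average electrodes within arrays, then arrays within each medium and preparation. The result will be the mean paired difference between media, with its 95% confidence interval. Preparations will serve as replicates, since electrodes sharing a network are not independent.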